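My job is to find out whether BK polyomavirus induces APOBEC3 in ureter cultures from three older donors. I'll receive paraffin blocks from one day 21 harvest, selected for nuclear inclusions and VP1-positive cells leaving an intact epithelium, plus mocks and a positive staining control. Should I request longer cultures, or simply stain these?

One harvest from unfamiliar donors gives me pause, since a slow responder scored too soon passes for a nonresponder. In ureter, a day 14 section can be full of viral protein and still show almost no APOBEC3.

That error requires stopping before the responsive stage, though. APOBEC3 accompanies late cell damage and extrusion, and these three-week blocks are being chosen for showing exactly that. Whatever each donor's pace, the tissue will have arrived, and longer culture could cost me the epithelium.

I'll stain these blocks, co-labelling APOBEC3 and VP1 at several levels. I'll score infected, neighbouring and distant cells separately against mock, expecting most signal in the virus-negative neighbours.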